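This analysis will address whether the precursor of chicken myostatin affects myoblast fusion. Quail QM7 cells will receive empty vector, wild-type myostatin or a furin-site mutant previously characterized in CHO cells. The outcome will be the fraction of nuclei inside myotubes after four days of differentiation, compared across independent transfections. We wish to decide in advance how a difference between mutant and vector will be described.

Attribution will depend on what QM7 cells secrete. We will express C-terminally tagged wild type and mutant in parallel, resolve their conditioned media on one reducing blot and detect the tag. A mature-sized band in both lanes will be scored as an incomplete block. In that event, we will first try searching the whole precursor, including its mature domain, for two arginines separated by two residues.

The CHO characterization will not substitute for this. With human GDF15, the R193A mutation curbs processing in SW480, HCT116 and LoVo, while Caco-2 retains a mature-sized band. That may or may not extend to myostatin in bird cells, so we will allow for mature protein until we have looked.

Is this certain to resolve the matter? We can rely on a tagged band coming from our construct and not from quail myostatin. The motif search is only worth a try, because it lists possible sites without showing which, if any, is cut.

We will ascribe a fusion difference to the precursor only if mature protein from the mutant is negligible in QM7 medium, and otherwise to expression of the mutant.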